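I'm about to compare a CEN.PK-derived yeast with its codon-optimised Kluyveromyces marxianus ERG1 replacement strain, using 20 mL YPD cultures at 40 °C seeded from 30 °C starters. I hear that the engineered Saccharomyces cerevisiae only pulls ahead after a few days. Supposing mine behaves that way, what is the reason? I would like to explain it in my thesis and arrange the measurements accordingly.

The pattern is real, but its cause is unsettled. With daily transfers in your system, the 24-hour densities show no detectable gain in passages one and two. The replacement strain moves ahead in passage three and holds its lead through passage seven.

The cells may have to adjust to the heat before the gene helps. Alternatively, the engineered strain may be faster from the outset, with the parent catching up before you sample. Equal endpoints cannot separate these explanations, so don't write that the early growth rates match.

Start five cultures per strain, each from its own colony, at OD600 0.1, and shake them at 200 rpm and 40 ± 0.5 °C. During the first hot passage, take readings every 2 to 3 hours to look for a hidden rate difference. Every 24 hours, record the density and reset to 0.1 in fresh YPD. Complete seven passages, applying a two-sided Welch's t-test at each.

In the thesis, present both explanations as possibilities alongside your first-day curves, and base the thermotolerance claim on the later, stable passages.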